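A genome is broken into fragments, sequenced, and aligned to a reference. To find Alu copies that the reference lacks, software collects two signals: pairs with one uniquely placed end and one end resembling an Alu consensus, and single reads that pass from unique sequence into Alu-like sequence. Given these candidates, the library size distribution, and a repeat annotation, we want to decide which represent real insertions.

Consider how each signal could arise without an insertion.

Both depend on sequence resemblance. Because Alu evolved from 7SL RNA, existing 7SL copies can supply that resemblance. They are annotated as srpRNA, so removing known Alus cannot remove them. Hence the first rule: discard candidates of either kind within 200 bp of a 7SLRNA annotation.

Pairs also depend on distance. An anchor can have its mate in a reference Alu whenever one fragment can bridge the gap. If that fragment is atypically sized, the pair looks discordant and suggests a new copy. The error therefore extends about one fragment length, L, much farther than breakpoint uncertainty. For an Alu spanning a to b, the second rule excludes pair-only calls from a − L to b + L, with L initially an upper percentile of measured lengths.

A split read observes the junction directly, so L never enters. Long, uniquely anchored ones are therefore exempt from the second rule, preserving real insertions. Short ones require validation first.

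This reasoning fixes neither width exactly, and 200 bp rests on few observations. Adjust each to where candidate density falls to background.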